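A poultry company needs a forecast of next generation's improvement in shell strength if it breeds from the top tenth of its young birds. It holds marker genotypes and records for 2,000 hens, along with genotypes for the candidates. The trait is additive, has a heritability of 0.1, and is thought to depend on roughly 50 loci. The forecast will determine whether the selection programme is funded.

When few loci control a trait, their contributions to its genetic variance are very unequal. Each contributes 2p(1−p)a², where p is allele frequency and a is effect. Squaring normally distributed effects and weighting them by uneven frequencies leaves a handful of 50 loci carrying much of the variance.

GBLUP ignores this by giving all markers equal prior variance. Trees can split repeatedly near those loci, which probably explains why a tuned random forest can rank better. Having just 2,000 records at a heritability of 0.1 favours that outcome.

Expected gain is i × r × σA, where i is about 1.755 for the top tenth, r is accuracy and σA is the genetic standard deviation. Model choice therefore changes gain in proportion to r.

To estimate r, simulate this population, tune on one replicate, and fit both models to 20 others. Correlate predictions with true values in a later generation, and use the better model's mean if the paired difference is convincing. Repeat with 100 and 5,000 loci before promising extra gain, because forest accuracy declines while GBLUP's barely changes.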